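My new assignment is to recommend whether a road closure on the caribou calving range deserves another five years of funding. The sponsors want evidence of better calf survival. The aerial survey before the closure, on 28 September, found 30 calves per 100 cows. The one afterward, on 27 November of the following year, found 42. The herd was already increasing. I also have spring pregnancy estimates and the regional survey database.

The funding argument rests on those 12 extra calves, so I need to know whether the 60-day delay could supply them. It is tempting to think a delay only loses calves. Yet crews can see proportionally more calves later, possibly because mothers stay apart early on. In a growing herd, two months might add something like 20 per 100 cows. That guide rests on limited observational evidence, so I need a local estimate.

I'll take the database's growth periods and model ratio on day of year and year, with a random intercept for herd. If surveys crept steadily later over the years, I may be unable to separate the two effects.

With daily slope b, November's figure becomes 42 − 60b on 28 September. I'll express both ratios per cow and divide by each spring's pregnancy proportion, assuming few cows died. Then I'll repeat at both confidence limits of b, significant or not, and include sampling error.

If the gain could disappear, I'll write that a survival benefit is not established, although the closure may still help, and request surveys on matching dates.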